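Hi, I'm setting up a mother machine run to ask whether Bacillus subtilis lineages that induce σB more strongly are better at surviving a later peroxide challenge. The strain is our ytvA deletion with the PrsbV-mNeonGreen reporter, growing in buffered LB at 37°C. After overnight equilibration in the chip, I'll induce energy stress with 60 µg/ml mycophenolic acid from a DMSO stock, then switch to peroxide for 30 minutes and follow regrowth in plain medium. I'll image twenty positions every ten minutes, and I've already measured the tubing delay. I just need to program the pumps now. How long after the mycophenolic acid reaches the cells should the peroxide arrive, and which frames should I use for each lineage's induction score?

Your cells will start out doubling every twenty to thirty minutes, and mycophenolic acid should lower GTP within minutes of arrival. Must σB follow as quickly, though? Its energy branch is thought to respond to falling ATP, and a shortage of GTP would affect that only indirectly. There could be a substantial lag between the drug acting and the reporter rising, and nothing in your growth rate tells me how long.

Here I have to rely on what has been measured, though the data are few. At this dose, fluorescence usually climbs for hours, passing halfway at about three, and it stays up afterwards. There is no early burst to catch. Doubling that halfway time and adding some margin should put you on the plateau, although this is an extrapolation that a run without peroxide would easily check.

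Set the pumps so that peroxide reaches the chip seven hours after mycophenolic acid arrives. For each mother, average fluorescence per area across the final five frames before the challenge, from 370 to 410 minutes, and subtract the mean of three pre-drug frames.

Do the peroxide-free run first to see that this window is level, and account for pre-challenge elongation when analysing survival, because slow cells may be both brighter and more tolerant. I am fairly confident that an interval of six to eight hours will suit your question.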